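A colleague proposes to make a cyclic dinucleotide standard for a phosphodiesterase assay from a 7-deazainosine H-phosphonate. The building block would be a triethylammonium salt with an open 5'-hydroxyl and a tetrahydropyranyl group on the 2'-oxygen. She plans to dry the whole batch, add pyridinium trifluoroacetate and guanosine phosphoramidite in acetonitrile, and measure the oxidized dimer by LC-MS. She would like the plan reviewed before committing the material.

The plan omits dichloroacetic acid and pyridine because nothing needs detritylating. With the related 7-iodo-7-deazaadenosine salt, where the effect is known, that omission causes poor dissolution and poor coupling, which extra pyridinium trifluoroacetate and ethylthiotetrazole both fail to repair. The treated salt dissolves better and couples without added activator.

I would normally just restore the step. Her tetrahydropyranyl group is acid-labile, however, so she should first couple two portions of a few milligrams each.

One should spend 10 minutes in dichloromethane with 10 equivalents of water and about 9 of dichloroacetic acid (6% solution), receive about 18 of pyridine, and be evaporated and co-evaporated three times with anhydrous acetonitrile. It goes forward unwashed, with no activator. The other should be dried equally well and given her usual activator. Both get 1.3 equivalents of amidite, then oxidation and LC-MS for conversion and tetrahydropyranyl loss.

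If the untreated portion couples cleanly, she should keep her plan. If only the treated portion couples well and its protection survives, she should treat the batch. If neither gives enough intact dimer, she should change to acid-stable protection and include the treatment.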